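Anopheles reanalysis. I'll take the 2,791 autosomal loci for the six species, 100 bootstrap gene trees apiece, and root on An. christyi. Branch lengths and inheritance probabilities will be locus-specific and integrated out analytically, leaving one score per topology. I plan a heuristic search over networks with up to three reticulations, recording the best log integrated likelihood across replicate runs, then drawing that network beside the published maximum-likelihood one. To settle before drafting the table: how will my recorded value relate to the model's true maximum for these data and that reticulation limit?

Let's ask what the recorded number responds to. Once we fix the gene trees, rooting, priors and treatment of bootstrap replicates, each network topology has one score. With six species and at most three reticulations, the set of admissible topologies is large but finite, so it has a true maximum. Our search visits some of that set and reports the best score it meets.

Could anything push our value above that maximum? If scores were Monte Carlo estimates, picking the best would favour lucky upward errors. Here the integration is analytical and the bootstrap trees are fixed inputs, so revisiting a network returns the same number, apart from negligible rounding. Gene tree error may change which network scores best, but it affects the search and the true maximum through the very same function.

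Could the search miss the best network? It could, because networks can have local optima separated by several rearrangements. If the global optimum were never visited, we might still see every run level off, and several might agree. Agreement from varied starting networks makes a miss less likely, but the scores alone cannot tell us the size of any remaining gap.

So our recorded value is a lower bound: it is less than or equal to the true maximum log integrated likelihood for these data and this reticulation limit, with equality exactly when a run has found an optimal topology. More runs can only raise it or leave it unchanged. We should label it "best log integrated likelihood found" and give the number of runs that reached it. The published network can be drawn alongside, but its maximised likelihood is a different quantity, so a numerical comparison requires rescoring that topology under our model. If it falls within our search space, that score is another lower bound on the same maximum.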